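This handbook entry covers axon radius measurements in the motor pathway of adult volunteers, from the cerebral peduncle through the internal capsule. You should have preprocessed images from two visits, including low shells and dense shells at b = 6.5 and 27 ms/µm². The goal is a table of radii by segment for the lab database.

1. Fit harmonics to order six with a Rician likelihood. Keep the normalized order-zero norm (spherical mean, SM) and order-two norm (spherical variance, SV), because each yields a radius.

2. Pool coherent voxels to an SNR of about 100, since noise inflates SV and crossings suppress it.

3. Fit parallel diffusivity D∥ from the low shells, as the SV radius depends on it.

4. Evaluate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) for y = √b·SM and for y = b^(3/2)·SV/(2bD∥ − 3). Use κ = 7γ²G²δ/(48D₀), where γ is the gyromagnetic ratio, G gradient strength, δ pulse duration and D₀ ≈ 2.5 µm²/ms. This assumes δ ≫ r²/D₀ and negligible extracellular signal.

5. Test paired SM–SV radius differences. This is the decisive step, because one axonal compartment demands equality, whereas matching visits show only precision.

6. Vary the diffusivities and simulate noise, since either can create a gap.

7. Log persistently different values as effective MR radii, favoring neither. SV eliminates somas, but glial processes, a possible though unproven cause, can increase both radii, usually SM more.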